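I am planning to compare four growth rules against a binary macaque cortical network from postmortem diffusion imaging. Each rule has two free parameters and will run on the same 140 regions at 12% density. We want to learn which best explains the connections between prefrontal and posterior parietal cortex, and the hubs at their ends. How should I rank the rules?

With two parameters apiece, no rule can win just by having more knobs to turn. The harder matter is that your question concerns a small subset of a large structure. Any overall measure of resemblance can be satisfied by getting the bulk right while that subset stays wrong.

Your subset consists of long edges, and the customary measure is max(KS), the largest gap between distributions of degree, clustering, betweenness and edge length. In human connectomes it punishes length-matched rewiring of short edges more than of long ones, probably because short edges close many triangles. Yet moving long edges shifts hubs more. If macaques are similar, your winner could miss the frontoparietal connections entirely.

Assume for now that a good score mainly reflects short-range structure, and test that. Replace edges in your network with absent ones of similar length, moving each once, in shortest-first, longest-first and random order. Average about 30 runs, following all four components and the nodal degree correlation. If the bias carries over, longest-first should harm the score less and the correlation more. Either way, rank your rules on degree rank correlation and the fraction of real long edges recovered, reporting false edges too, with length bands chosen for the macaque brain.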